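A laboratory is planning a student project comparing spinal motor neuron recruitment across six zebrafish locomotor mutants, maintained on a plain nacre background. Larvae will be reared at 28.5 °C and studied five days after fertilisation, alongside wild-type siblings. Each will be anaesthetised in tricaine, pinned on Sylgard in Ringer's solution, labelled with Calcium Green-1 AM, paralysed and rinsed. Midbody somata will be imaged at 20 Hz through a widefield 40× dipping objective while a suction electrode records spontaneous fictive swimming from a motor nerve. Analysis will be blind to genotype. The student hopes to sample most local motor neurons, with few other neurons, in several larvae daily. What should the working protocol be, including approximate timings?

I first need to decide where the dye goes, because Calcium Green-1 AM has no preference for motor neurons. Intact skin will largely exclude it, while injecting or opening the cord would also load interneurons. A genetic indicator would give selectivity, but crossing it into six lines would take months. Dextran backfills are selective too, but favour axons damaged by the injection and could miss much of the pool.

Anatomy offers another route. Motor axons leave the cord for the muscle, whereas interneurons stay inside. If I remove the skin and leave the cord covered, dye could enter motor axons, become trapped by esterases and diffuse back to the somata. Over roughly 100 µm, that seems feasible within an hour. Sensory neurons may also load, but Rohon-Beard cells lie dorsally and root ganglia lie outside the cord. Muscle fluorescence worries me more, since widefield imaging will collect it.

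Tricaine suppresses swimming, but should wash out. Nacre removes the obscuring melanophores, and 20 Hz is adequate for recruitment across bouts, though not individual cycles.

I would therefore load through skinned muscle, treating all these timings as rough starting points. Anaesthetise, pin and skin several midbody segments in 10 to 15 minutes. Apply roughly 10 to 50 µM dye with Pluronic for 30 to 60 minutes in darkness, keeping the cord covered. Paralyse with α-bungarotoxin for 10 minutes, rinse for 20, then place the electrode and record for 20 to 30. Staggered preparations should allow four to six larvae daily. My one added precaution is a pilot comparing labelled ventral somata with transmitted-light counts and red dextran backfills, to check coverage, identity and visibility above muscle. I am fairly confident this route favours motor neurons, but less sure it will reach most of them.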